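When silencing the enzyme NSD1 leaves chromatin unchanged in HepG2 liver cancer cells, a hasty reader decides that other enzymes compensate for the knockdown. Yet these cells contain almost no NSD1 messenger RNA to begin with. A familiar stock may have lost a component long ago, and the loss is then misread as a finding.

Consider a case from insect physiology.

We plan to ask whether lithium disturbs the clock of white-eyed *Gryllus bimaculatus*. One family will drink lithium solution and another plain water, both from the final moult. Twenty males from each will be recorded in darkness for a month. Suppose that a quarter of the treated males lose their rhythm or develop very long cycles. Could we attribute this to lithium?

Like the knockdown, this design presumes that the machinery was there before treatment. The colony corresponds to the cell line, and the clock gene *period* to NSD1. At least one white-eyed colony carries a large deletion spanning exon 2, whose homozygotes are arrhythmic or cycle weakly at roughly 33 hours. Two carrier parents would produce about a quarter such offspring without any lithium, so the attribution would be unsafe.

Unlike a cell stock, a colony must be checked animal by animal. Amplify exons 2 and 3 beside exon 1 and an unlinked control, and regard repeated loss of just those two as a likely genotype. Clean sequence clears nobody, since carriers supply it from their good chromosome. Require two intact copies in each parent by digital PCR against a single-copy autosomal reference, expecting ratios near 1, or 0.5 in carriers. Then divide each cleared family between the treatments.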